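When you trace glycosphingolipid synthesis with ¹³C₆-galactose in human skin fibroblasts, cutting glucose to avoid diluting the tracer may cost you much of your labeling, though the size of the loss, and whether it affects labeled amount or labeled fraction, is not established. Even in 25 mM glucose, most labeled lactosylceramide (LacCer) and GM3 in these cells carries two labeled hexoses and appears at M+12. Monitoring only M+6 misses more than two thirds of the labeled molecules.

The second label probably arises because an epimerase converts labeled UDP-galactose into UDP-glucose. Why low glucose would reduce labeling is unknown. It could slow synthesis, or an abrupt medium change could simply leave fewer healthy cells.

One workable recipe is to plate 100,000 cells per well in 12-well plates and, the next day, give them fresh regular DMEM containing 25 mM glucose and 2.5 mM ¹³C₆-galactose. Harvest at several times between 7 and 38 hours, and extract samples containing 30–50 µg of protein for LC-MS/MS.

Add 6.02 to the singly charged precursor m/z for each labeled hexose. Monitor M+6 and M+12 for LacCer and GM3, and include M+18 for Gb3. To assess flow through LacCer synthase, sum labeled LacCer, GM3 and Gb3, because LacCer is consumed to make the other two. Healthy fibroblast lines differ in synthesis rate, so compare several controls at matched times.

M+6 alone is still right for hexosylceramide, which has only one hexose. Starting from glucose-free medium is also still right when the tracer is ¹³C-glucose, which can replace the missing glucose at the same concentration. That tracer also labels ceramide and sialic acid, so it needs different mass shifts.

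With ¹³C₆-galactose in other cell types, monitor the heavier forms anyway, since doing so costs little. To choose their medium, or before moving fibroblasts to physiological glucose, label triplicate wells for 24 hours with 2.5 mM tracer in otherwise identical media containing 5 or 25 mM glucose. Measure both labeled amount per milligram of protein and labeled fraction. If both fall at 5 mM, keep 25 mM where your experiment allows it. If neither falls and the wells still yield enough protein, use either medium. If they diverge, choose by the readout you need.

For routine fibroblast labeling, add the galactose tracer to regular 25 mM glucose DMEM, and count both M+6 and M+12 for LacCer and GM3.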